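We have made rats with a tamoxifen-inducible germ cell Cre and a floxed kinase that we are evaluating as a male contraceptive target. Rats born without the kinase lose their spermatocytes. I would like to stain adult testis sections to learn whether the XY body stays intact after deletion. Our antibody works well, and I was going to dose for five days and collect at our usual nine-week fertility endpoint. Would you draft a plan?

Keep nine weeks for fertility, but give the XY body question its own, much earlier collection. A kinase can disappear from spermatocytes in days, with no division needed. If those cells die and their precursors cannot replace them, the spermatocytes left at nine weeks will mainly have intact genes, and their healthy XY bodies will mislead you.

1. Run a short time course first. Take mutants and tamoxifen-dosed controls on the final dosing day and 2, 4, 6 and 8 days later. With few rats, favor the three earliest dates.

2. Measure the population. Use peanut agglutinin for tubule staging and SYCP3 with H1t for mid-to-late pachytene, after checking the reagents on rat tissue. Record cells per tubule cross-section, which spreads cannot supply, and find the stage of death with TUNEL.

3. Measure depletion cell by cell, scoring zygotene and pachytene separately. A weaker band in testis lysate could simply mean fewer spermatocytes.

4. Set the date, which is the decision that matters most. Usable yield equals target cells per tubule multiplied by the proportion without kinase. Take the first day when most lack it and numbers remain close to controls, even if some still stain.

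5. Watch for escapers taking over. The sign is that pachytene cells become both scarcer and more often positive while zygotene cells remain negative. Check kinase staining in each rat in the main experiment as well.

6. Establish when the scored cells lost the kinase. If day 0 zygotene cells retain it and show normal RPA2 foci, early defects in late pachytene probably reflect a failure to maintain the XY body.

These intervals are borrowed from limited mouse evidence, and rat pachytene lasts longer than the mouse's week. Add later dates if cell numbers are stable and depletion is still rising.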